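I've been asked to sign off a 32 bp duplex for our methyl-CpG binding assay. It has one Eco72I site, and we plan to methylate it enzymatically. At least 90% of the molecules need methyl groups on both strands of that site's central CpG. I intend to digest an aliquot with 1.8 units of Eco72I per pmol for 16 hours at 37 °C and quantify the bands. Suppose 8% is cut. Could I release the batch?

Writing "92% fully methylated" would credit the batch with molecules that carry only one methyl group. In short duplexes under these conditions, Eco72I cuts unmethylated sites completely, leaves fully methylated sites almost untouched, and partly cuts hemimethylated ones, whichever strand is modified. Some unfinished product would therefore sit in my uncut band.

So I need four synthetic duplexes with my probe's flanks: unmethylated, top-methylated, bottom-methylated and fully methylated. I'll digest them beside the batch and some untreated probe, matching units per site and time, then run everything on 20% polyacrylamide with 8 M urea.

The unmethylated DNA must be cut completely. The hemimethylated lanes then give me h, their fraction cut. I expect roughly half, but that's too loose to calculate with. If C is the batch's cut fraction, the incompletely methylated share lies between C and C/h. Were h to come out at 0.5, my 8% would mean 8% to 16%, which doesn't secure our limit.

I'll release the batch only if C/h is 10% or less. Otherwise it goes back for more methylation.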